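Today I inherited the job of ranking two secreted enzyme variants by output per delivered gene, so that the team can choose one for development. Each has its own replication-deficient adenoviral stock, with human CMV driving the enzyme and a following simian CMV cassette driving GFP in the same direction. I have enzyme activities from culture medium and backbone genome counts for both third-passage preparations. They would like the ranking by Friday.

Dividing activity by backbone copies could make the better enzyme look worse. These promoters can recombine at only about 61% identity, stripping the enzyme gene from most genomes within three passages. Evidence is limited, and my stocks may differ.

For each, I will measure enzyme gene/backbone by digital PCR, divide by the plasmid's ratio, and multiply the nominal dose by that fraction. This gives the maximum intact dose. If losses are large, I will postpone ranking, replace simian CMV with unrelated EF1α, use distinct polyadenylation signals and recheck.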